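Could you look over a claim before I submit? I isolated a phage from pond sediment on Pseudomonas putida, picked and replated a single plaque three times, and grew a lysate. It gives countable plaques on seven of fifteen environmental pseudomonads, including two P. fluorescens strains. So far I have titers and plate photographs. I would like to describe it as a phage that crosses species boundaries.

For now, those seven hosts belong to your lysate. Three pickings can carry along two unrelated phages, each contributing its own hosts. Sequence that same lysate, assemble de novo, and inspect every well-covered contig. Measure many intact particles by electron microscopy, looking for separate size groups. If two genomes and two clearly different tail lengths appear, pair them provisionally: the tail length ratio should approximate the tape measure gene length ratio. Then test plaques from each host by genome-specific PCR, with uninfected lawn as a control. Your claim holds if one genome accounts for plaques on both species.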